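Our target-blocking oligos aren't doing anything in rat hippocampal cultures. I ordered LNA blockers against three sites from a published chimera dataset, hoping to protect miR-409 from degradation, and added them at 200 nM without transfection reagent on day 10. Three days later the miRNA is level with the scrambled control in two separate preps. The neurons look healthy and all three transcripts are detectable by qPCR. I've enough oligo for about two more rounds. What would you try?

My best bet is that too little oligo is getting in. Unassisted uptake usually needs low micromolar concentrations, and three days is short for a protected miRNA to accumulate.

Before using more, check whether the sites are plausible triggers, which is my next concern. Most chimeras represent ordinary targeting, even abundant ones, so look for a perfect seed match plus extensive 3′ pairing, with both segments conserved. Rank the dataset's qualifying sites by predicted binding energy of the miRNA's 3′ region alone, since that pairing usually drives decay, and see where yours fall. This ranking may not hold everywhere, so check that it puts Cyrano near the top for miR-7. Confirm that each blocker matches the rat transcript. Also check that the sites and your assay concern the same miR-409 arm.

- In round one, use small wells to try 1 and 3 µM for seven days, topping up at medium changes. Include matched scrambled controls and, if you can, a blocker of the same chemistry against the miR-7 site in Cyrano, which should raise miR-7. Free uptake needs a phosphorothioate backbone, so transfect at around 50 nM if yours lack one or stocks are tight.
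- In round two, repeat any hit, measuring the passenger strand and primary transcript to exclude increased production. If even the Cyrano blocker failed, use this round for transfection instead.

If miR-7 rises but miR-409 doesn't, pool the three blockers in case the sites are redundant, and knock down Zswim8 by lentivirus. A rise with knockdown alone points to another trigger, while no rise suggests little miR-409 is degraded this way in your cultures.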